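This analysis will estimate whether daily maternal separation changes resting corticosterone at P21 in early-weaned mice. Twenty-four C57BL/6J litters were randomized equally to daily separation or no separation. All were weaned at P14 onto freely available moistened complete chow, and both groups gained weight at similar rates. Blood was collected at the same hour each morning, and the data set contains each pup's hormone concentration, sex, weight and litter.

Weaning diet complicates interpretation when pups receive only a low-protein, vitamin-free gel, which can lower weight and raise corticosterone, or when effects are carried between gel and chow. Here, both groups were weaned at the same age onto the same complete chow, so neither concern applies. We will compare litter mean corticosterone with a two-sided Welch t test at α = 0.05 and report the difference with its 95% confidence interval. We will interpret that difference, whatever its size, as the effect of daily separation in adequately fed, early-weaned pups.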